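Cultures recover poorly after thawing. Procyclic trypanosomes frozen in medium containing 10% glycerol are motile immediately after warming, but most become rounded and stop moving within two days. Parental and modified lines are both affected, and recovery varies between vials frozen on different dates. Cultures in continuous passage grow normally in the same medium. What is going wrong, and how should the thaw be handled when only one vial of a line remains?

Variation between freeze dates points to damage during freezing or storage, probably worsened by residual glycerol or overdilution. Lethally injured cells can still swim initially.

Practise on parental vials first. Thaw quickly until the ice just disappears, gradually add 10 ml of medium, and spin at 800 g for ten minutes. Resuspend in 2 to 3 ml with 20% serum and about one-third filtered conditioned medium. Split between two wells at 27°C, omit drugs until growth resumes, and keep above a million cells per ml. Keep apparent failures for two weeks, and refreeze promptly after recovery.

If only certain batches still fail, check their freezing and storage histories. Freeze replacements from mid-log cultures at ten million cells per ml, cooling at 1°C per minute, and transfer to liquid nitrogen the next day.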